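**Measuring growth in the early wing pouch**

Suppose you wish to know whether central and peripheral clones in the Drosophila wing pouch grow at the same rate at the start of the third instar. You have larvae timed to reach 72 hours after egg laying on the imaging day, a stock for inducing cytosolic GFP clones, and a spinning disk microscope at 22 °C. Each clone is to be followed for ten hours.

The key decision is to supplement the medium with adenosine deaminase (ADA). Ordinary low-ecdysone medium chiefly suits older discs, and younger ones may slow in it while appearing normal, giving falsely low rates. Extracellular adenosine can restrain proliferation, and ADA stands in for the larval enzymes that dispose of it.

1. Induce sparse clones 12 hours before dissection.
2. Buffer 47 ml of Grace's medium with 5 mM Bis-Tris, bring it to pH 6.6–6.7, and filter. Add 2.5 ml of fetal bovine serum and 0.5 ml of 100× penicillin-streptomycin.
3. On the day of use, add 20-hydroxyecdysone to 20 nM and **ADA to 8.3 ng/ml**, using 41.5 µl of a fresh 10 µg/ml dilution. Note its specific activity. Omit methoprene, which reportedly brings no advantage.
4. Dissect into this medium and mount the discs beneath a porous polycarbonate membrane on spacers about 50 µm thick.
5. Acquire stacks every 10 minutes at 1 µm spacing.
6. Segment clones in three dimensions, since thickening and bending make area misleading. Average three consecutive frames for each hourly volume.
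7. Compute ln(V₂/V₁)/(t₂ − t₁) and plot it hour by hour for each region, because an overall mean can disguise a stall. Expect healthy clones to double in roughly eight hours.

If growth fades, test the medium before invoking an intrinsic limit or a need for insulin. Culture siblings with ADA or vehicle from the moment of dissection and assess late volume growth and mitoses, including unimaged discs to expose phototoxicity. More sustained growth with ADA means the stall depended on the medium. If there is no improvement, investigate oxygen supply, compression and insulin signalling.

The case for ADA is qualitative and does not prove that adenosine causes a given arrest. The optimal dose is unknown, and new enzyme or serum lots may require titration. Pilot any recording longer than 12 hours or at 25 °C.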